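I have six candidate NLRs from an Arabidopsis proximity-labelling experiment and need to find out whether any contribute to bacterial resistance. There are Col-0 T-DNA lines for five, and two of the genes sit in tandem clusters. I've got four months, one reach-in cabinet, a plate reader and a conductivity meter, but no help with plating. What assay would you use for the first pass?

I'd use luminescent Pseudomonas syringae DC3000 carrying chromosomal luxCDABE and read leaf discs in the plate reader, provided it measures luminescence. That tracks bacterial growth with almost no plating.

Sow now and confirm homozygotes, then infiltrate four- to five-week-old short-day plants at OD600 0.0005 to 0.001. Use eight to twelve randomised plants per line, with Col-0 and eds1-2 in every batch. At two or three days, read two discs per plant in white plates after ten minutes in darkness to let chlorophyll afterglow fade. If your bait belongs to a known recognition pathway, include the matching effector. Plate one calibration series, because resistant plants may fall below detection. Three staggered runs should fit, leaving time to confirm hits by colony counts.

Ion leakage is the better first pass if you expect an effect on cell death. Infiltrate an avirulent strain at OD600 0.1, rinse the discs and follow conductivity for 24 hours. It can miss resistance defects, though, so if your reader lacks luminescence, I'd count 10 µl spots instead.

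Treat negatives for the clustered genes as inconclusive, since neighbours may compensate and are too tightly linked to combine by crossing. Start CRISPR for those clusters and the sixth gene now if you have space, but expect those results after your four months. If a TIR-NLR line shows nothing with the effector at 22°C, retest plants grown and infected at 24°C, where backup resistance in Col-0 can weaken. This doesn't work in every lab, so try one batch and check that Col-0 still resists.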